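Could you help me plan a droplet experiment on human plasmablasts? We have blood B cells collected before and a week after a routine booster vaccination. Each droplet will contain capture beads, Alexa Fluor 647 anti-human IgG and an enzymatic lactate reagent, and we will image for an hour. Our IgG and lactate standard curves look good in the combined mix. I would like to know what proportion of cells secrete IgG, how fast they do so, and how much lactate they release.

Reserve cells from both visits for a run without lactate reagent. Live B cells together with that reagent can destroy Alexa Fluor 647 fluorescence, apparently by oxidation, and your standards contain no cells to reveal this. The evidence is limited to mouse cells, one dye and one kit, so use this plan to learn whether yours are affected.

1. Split each sample, making sure to include your most activated cells. Give half only beads and probe, and give half the complete mix. This is the comparison that matters most.
2. Prepare another complete-mix sample with about 10 mM N-acetylcysteine, both as a 30-minute pretreatment and inside the droplets. This scavenger may change the cells and lactate chemistry, so use it only for diagnosis.
3. Make cell-free droplets with complete mix and added lactate to see whether the reaction alone dims the dye.
4. Image every ten minutes for the whole hour, using adjacent empty droplets to judge photobleaching. Save whole-droplet intensity separately, since the bead-to-droplet ratio can look normal while both signals fall.
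5. Before fitting secretion, calculate each occupied droplet's percentage loss as 100 × (first reading − lowest later reading) / first reading.
6. Flag anything above the median plus three standard deviations of occupied droplets lacking lactate reagent. Inspect those images for tracking or stitching mistakes, and confirm that the scavenger brings flagging back to baseline.
7. State the flagged percentage for each sample and enter those cells' IgG as unmeasurable. Zeros would invent nonsecretors.
8. Compare secretor frequency and rates between unflagged cells and the probe-only half. If many cells are flagged, use that half for population IgG results.

Simply deleting faded droplets would leave you with cells that release less lactate and possibly more IgG. Because the affected share can change with immunization, that selection could masquerade as a booster effect. If you switch dyes, repeat these live-cell checks.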